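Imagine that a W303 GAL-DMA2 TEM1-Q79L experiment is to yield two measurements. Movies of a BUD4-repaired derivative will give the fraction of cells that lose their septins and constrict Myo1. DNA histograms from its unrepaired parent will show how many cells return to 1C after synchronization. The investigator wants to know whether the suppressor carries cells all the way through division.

A cell yields two 1C events only after constricting and separating. For allele a, the divided fraction is therefore D(a) = C(a) × S(a), where C is the fraction constricting and S is the fraction of those that separate.

The plan measures C(repaired) and D(truncated), which leave D(repaired) undetermined. Nor are the two D values equal: TEM1-Q79L restores septin clearance and growth with both alleles, but fully restores D only with the truncation.

Hence, measure D by synchronized cytometry in the filmed derivative, beside repaired wild-type and GAL-DMA2-only controls. If C recovers and D does not, conclude that rescue is partial.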